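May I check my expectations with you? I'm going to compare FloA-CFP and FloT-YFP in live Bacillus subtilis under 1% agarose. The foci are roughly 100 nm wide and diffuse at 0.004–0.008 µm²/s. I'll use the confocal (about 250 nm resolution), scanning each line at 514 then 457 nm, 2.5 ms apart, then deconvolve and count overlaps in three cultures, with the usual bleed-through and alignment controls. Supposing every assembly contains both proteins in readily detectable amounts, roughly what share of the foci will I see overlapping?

The sequential scan gives each assembly time to move between colours. For two-dimensional diffusion, the root-mean-square displacement is the square root of 4Dt, which over 2.5 ms is about 6–9 nm. That is tiny beside 250 nm resolution. Moving one resolution width would take roughly two to four seconds, which could matter when switching channels between frames, but not between lines. Drift over the several lines crossing a focus distorts both images almost equally.

The labels and lasers also do more than report position. CFP can transfer energy to nearby YFP, dimming the cyan signal, and both fluorophores bleach. However, 514 nm light barely excites CFP, and reading YFP first limits its prior exposure to 457 nm light. Excitation of YFP at 457 nm is covered by the bleed-through controls. These effects would have to push one partner below detection, which is unlikely in a single scan when both are readily detectable.

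The agarose holds the cell wall still without pinning proteins in the membrane beneath it. A long wait under the coverslip can deplete oxygen and depolarise B. subtilis, rearranging some membrane proteins, but already matured fluorophores keep fluorescing, and two proteins in one assembly would move together. With freshly mounted cells this is a minor concern. Glass and immersion optics can introduce a colour offset, which the alignment controls address, and deconvolution will not pull coincident, adequately bright spots apart.

Nearly all foci should therefore overlap, ideally 100% and, as a rough practical estimate, 90% or more, with the shortfall coming from thresholding and spots at the edge of the focal plane. A much lower share could not be blamed on the 2.5 ms delay and would argue against every assembly containing both proteins. High overlap would be consistent with shared assemblies, although separate 100 nm foci lying close together can also merge at this resolution.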